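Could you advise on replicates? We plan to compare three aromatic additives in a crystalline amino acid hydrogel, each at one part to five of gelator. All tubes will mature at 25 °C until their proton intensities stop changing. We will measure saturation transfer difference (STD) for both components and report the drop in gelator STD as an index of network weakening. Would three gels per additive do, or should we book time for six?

Unequal ageing is the usual worry with replicate gels, but waiting for steady intensities takes care of it.

What concerns me is that your index assumes a binding partner of constant size, when yours can grow or dissolve. Wherever sites can be created, one species arriving needn't mean another departing. An exchange signal may drop because the free pool expands, but it can also drop as the solid gains material, probably because release slows.

Your additives could therefore enter the fibres, draw more gelator out of solution and be scored as weakeners while stiffening the gel. Even a bulky molecule that visibly exchanges can do this. Six replicates would only put tighter error bars on that mistake.

Lower gelator STD is compatible with a higher, lower or unchanged modulus, so start with three gels and spend the spare time locating the components. Measure dissolved gelator by fully relaxed proton NMR against a coaxial standard, including a control at matched gelator concentration. Book carbon-13 cross-polarisation magic angle spinning (CP/MAS), which detects rigid material, and keep those samples wet, since drying precipitates solutes. Broad additive peaks together with additive STD support incorporation, and stiffening is plausible if dissolved gelator also falls. Report weakening from rheology, and add replicates where moduli differ by only about 10%, which may be noise.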